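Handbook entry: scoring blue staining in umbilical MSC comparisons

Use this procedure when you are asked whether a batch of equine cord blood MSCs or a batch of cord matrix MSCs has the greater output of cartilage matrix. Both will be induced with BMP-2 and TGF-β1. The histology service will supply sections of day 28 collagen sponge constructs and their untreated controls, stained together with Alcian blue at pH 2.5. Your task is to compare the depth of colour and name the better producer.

1. Score these slides by intensity in the usual way. Blueness misleads in induced monolayers, where equine cord matrix cells hold the stain internally and look as blue as cord blood cultures despite building little cartilage in 3D. These specimens are sections of 3D constructs stained at pH 2.5, in which intensity does distinguish the two sources. The matrix you want to compare is already on the slide.

2. Photograph all sections with the same illumination, exposure and white balance, so that differences in colour come from the specimens.

3. Compare equivalent regions of the constructs, because the edge and centre of a sponge often contain different amounts of matrix.

4. Read each induced construct against its untreated control, which shows the colour present without growth factors.

5. Average the scores for each batch, counting each sponge once, since sections from one sponge are not independent cultures.

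6. Report the batch with the stronger staining above its control as the better matrix producer. Expect this to be the cord blood batch.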